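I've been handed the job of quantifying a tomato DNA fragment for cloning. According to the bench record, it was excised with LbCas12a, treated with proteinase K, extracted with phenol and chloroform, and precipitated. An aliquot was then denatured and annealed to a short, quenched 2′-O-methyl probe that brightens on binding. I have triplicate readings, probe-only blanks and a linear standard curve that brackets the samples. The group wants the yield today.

Can I take this fluorescence to mean binding? I would hesitate if the probe had shared a tube with activated LbCas12a. That enzyme cuts even fully 2′-O-methyl or phosphorothioate strands, and the extra light would inflate my estimate. For a strand that had to survive there, I would order locked nucleic acid at every position, since a few locked residues only slow the cuts or shift where they land. Labs have had mixed outcomes with such protection, so I would also check it with and without activating target and look for fragments on a denaturing gel.

But the order of operations settles this case. The enzyme was digested by proteinase K and extracted away before the probe went in. No working Cas12a remains to cut it, and I have no reason to change the chemistry or correct for cleavage.

I'll average the triplicates, subtract the probe-only blank, and divide by the slope of the blank-corrected standards. Multiplying that concentration by the dilution factor and sample volume gives the yield, which I can send this afternoon.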